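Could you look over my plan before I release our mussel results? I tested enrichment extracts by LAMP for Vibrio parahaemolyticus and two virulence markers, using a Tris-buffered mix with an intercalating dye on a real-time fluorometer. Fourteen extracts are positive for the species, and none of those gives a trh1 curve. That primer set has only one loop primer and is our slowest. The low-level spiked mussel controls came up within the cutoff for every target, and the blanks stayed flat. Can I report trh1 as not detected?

Yes, you can. A slow primer set giving negatives beside a positive species marker would concern me if you were reading a pH indicator. Those assays need enough acid to accumulate before the colour changes, so a weak reaction in food extract can contain product and still look negative. Such results need a second readout until the target has been validated in that food.

Your fluorometer, however, follows dye binding to DNA in a buffered mix. There is no pH threshold between making product and seeing it, so that cause of missed positives is absent. Your weak mussel controls also show that the slow set works in this material within the time allowed.

Go ahead with your normal review. Apply the established time cutoff, check that the positive curves have the expected shape, and record the control results with the run. Then report the fourteen samples as "V. parahaemolyticus detected, trh1 not detected", stating the portion size and the method's detection limit. The missing loop primer gives you no reason to add gels or a second assay.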